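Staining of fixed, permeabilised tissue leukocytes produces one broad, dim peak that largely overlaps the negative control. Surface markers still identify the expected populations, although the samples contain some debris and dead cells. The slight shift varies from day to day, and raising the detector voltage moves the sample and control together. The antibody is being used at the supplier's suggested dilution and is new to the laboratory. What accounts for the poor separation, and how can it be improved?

The most likely explanation is that specific signal is weak relative to background, with an antibody not yet optimised or validated for these cells. Raising the voltage amplifies both, and a small, variable shift is not yet evidence of detection.

Begin with a titration of about six twofold dilutions spanning the suggested concentration, using a known positive cell type and a true negative, ideally a knockout. Choose the best stain index. Add a fixable viability dye before fixation, block Fc receptors, and gate live singlets within each population, since dead cells and debris bind antibody and broaden the peak.

That experiment also separates the causes. If the positive control resolves but the tissue does not, expression is low or autofluorescence is masking it, which an unstained sample will help distinguish. Switch to PE or Alexa Fluor 647, or amplify with a secondary antibody. If the positive control also fails, suspect epitope access or the clone. Compare saponin, methanol and a transcription factor buffer, remembering that saponin must stay in the washes and that nuclear targets usually need one of the other two.

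Keep cell numbers and fixation time constant to reduce daily drift, and report median fluorescence for a single shifted peak. If none of this helps, try a knockout-validated clone or blot sorted cells.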